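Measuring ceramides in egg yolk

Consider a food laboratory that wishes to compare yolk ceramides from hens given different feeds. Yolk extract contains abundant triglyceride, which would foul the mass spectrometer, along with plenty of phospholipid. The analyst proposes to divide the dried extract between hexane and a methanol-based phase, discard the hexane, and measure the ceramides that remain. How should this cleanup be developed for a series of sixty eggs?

The chief variable to establish is the water content of the methanol. It is tempting to adopt 95% methanol and judge success by the phospholipids, but ceramides need not follow them. In mouse pancreas extract partitioned once with two volumes of hexane per volume of methanol, 2% water lowers the ceramide signal in the methanol by about a quarter relative to anhydrous solvent. At 5%, more than half is lost, although the major phospholipids remain mostly in that layer. For yolk, this is a risk whose size must be measured.

Begin by adding a deuterated ceramide standard to pooled yolk before extraction. Divide the extract into equal aliquots and dry them. As a starting point, borrow the pancreas conditions, in which extract from about 3 mg of material receives 2 mL of hexane and 1 mL of methanol. Prepare one set with anhydrous methanol and another with 2% (v/v) water, adding a set for any higher level under consideration. Vortex three times for 30 seconds each and centrifuge at 5,000 rpm for five minutes.

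Keep both layers, and measure ceramide, standard and triglyceride in each. If water lowers ceramide in the methanol and raises it in the hexane, the partition is responsible. If the hexane shows no gain, investigate handling loss or ion suppression. If the signal is unchanged, that amount of water carries no extra cost. Examine any short-chain or extra-hydroxylated targets individually. The standard can be trusted to correct a loss only where the ceramide-to-standard ratio remains constant.

Next, judge the residual fat. In pancreas extract, 2% water curbs carryover of triglycerides and cholesteryl esters, but yolk is very rich in fat. If too much persists, first try larger solvent volumes or repeated partitions, measuring both layers again after the change. Adopt the lowest water content that gives an acceptably clean extract, and hold it fixed for all sixty eggs.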